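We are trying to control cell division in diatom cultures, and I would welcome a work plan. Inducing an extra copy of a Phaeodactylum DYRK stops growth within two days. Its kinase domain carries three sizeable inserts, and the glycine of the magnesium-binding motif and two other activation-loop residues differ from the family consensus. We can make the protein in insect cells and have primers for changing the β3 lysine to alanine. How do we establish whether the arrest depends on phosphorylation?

The most important job is to find a mutant that you have measured to be inactive. With a core like yours, the lysine substitution could leave anything from background to half the activity or more. If it still arrested growth, you might wrongly conclude that phosphorylation is unnecessary.

1. Clone the candidates in parallel. Alongside the lysine mutant, change the activation-loop tyrosine to phenylalanine, the catalytic aspartate to asparagine, and each unusual loop residue to alanine.

2. Restore the magnesium-binding glycine in another construct. A return to consensus can damage a divergent enzyme more than alanine does.

3. Purify everything by the same procedure, including wild type and a mock from cells without the construct.

4. Try wild type on generic substrates such as casein, histone and myelin basic protein. Run a time course on the best one to find the linear range.

5. Assay the whole set together at equal enzyme amounts. Quantify one unsaturated exposure, plot on a shared linear axis, and replicate enough to resolve twofold differences.

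6. Calculate percentage activity as 100 × (mutant − mock) / (wild type − mock). Choose a soluble, intact mutant near background. Finding one also argues against a contaminating kinase common to all preparations.

7. Induce each variant in the diatom and tabulate activity, expression and growth. Measure transgene and total transcript, because the native gene may be turned down, and measure protein if possible. Do not infer inactivity from dominant negativity, since partly active mutants can interfere strongly and inactive ones may not interfere at all.

8. Test viability in arrested cultures, because a toxic inactive protein can imitate the working kinase.

Support for high residual activity is thin and rests on a generic substrate, so recheck yours on a diatom substrate when you have one. If the verified control is expressed as well as wild type but allows growth, the arrest probably requires catalysis.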